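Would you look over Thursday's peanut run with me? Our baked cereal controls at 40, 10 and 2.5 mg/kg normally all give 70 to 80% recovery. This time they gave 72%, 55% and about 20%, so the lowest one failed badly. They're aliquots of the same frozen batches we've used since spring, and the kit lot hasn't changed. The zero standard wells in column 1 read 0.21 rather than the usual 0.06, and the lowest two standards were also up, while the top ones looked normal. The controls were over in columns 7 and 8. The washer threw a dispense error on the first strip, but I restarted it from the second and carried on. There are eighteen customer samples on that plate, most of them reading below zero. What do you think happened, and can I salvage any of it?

The first strip almost certainly missed a proper wash, and it held your standards. Leftover conjugate or other reagent would raise the background there, which matters greatly at the bottom of the curve and hardly shows at the top. Properly washed wells then read too low against that curve.

Your controls fit this well. At 75% recovery you'd expect 30, 7.5 and 1.9 mg/kg, and you got about 29, 5.5 and 0.5. That's a loss of 1 to 2 mg/kg at every level, whereas poor extraction would usually take a similar percentage from each. It also explains the samples reading below zero.

You can't report numbers or negatives from this plate, because the error could hide low positives. Here's what I'd do:

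1. Look at the raw ODs. If the controls match previous runs and the lowest samples sit near 0.06, the fault is confined to column 1. If the controls' ODs have dropped too, suspect the restart affected other strips, through drying or delay.
2. Use an earlier curve only to prioritise the repeats. Any clearly raised sample is a presumptive positive and may merit an early call to the customer. Subtracting 0.15 from the standards won't rescue the run, since the excess needn't be equal in each well.
3. Prime the washer, check the bottle, tubing and pins, and confirm that a dummy plate fills and empties evenly, especially on the first strip. Wash by hand if it errors again.
4. Rerun all eighteen samples with fresh standards and all three controls. Reuse Thursday's extracts only if they're within the kit's storage limit, and otherwise extract again.

I'd expect the zero and recoveries to return to normal. If the zero stays high despite good washing, try a new set of standards in case they're contaminated.

Record the run as invalid, and after any future washer error, repeat the wash on the affected strip before continuing. Putting a second zero pair at the far end of the plate makes this fault easy to spot.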